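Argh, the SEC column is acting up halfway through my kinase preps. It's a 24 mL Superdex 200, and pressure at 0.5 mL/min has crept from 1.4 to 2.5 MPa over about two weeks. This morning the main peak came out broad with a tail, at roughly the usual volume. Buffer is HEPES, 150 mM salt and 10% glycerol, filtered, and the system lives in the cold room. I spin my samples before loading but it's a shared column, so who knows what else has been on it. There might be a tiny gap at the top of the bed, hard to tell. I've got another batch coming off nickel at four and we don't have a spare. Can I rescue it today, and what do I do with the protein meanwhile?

Probably, though expect to run your protein tomorrow. My bet is a clogged top filter or fouled bed, possibly now compressed.

1. Check the pressure with the column bypassed. If it stays high, replace the inline filter or blocked tubing.
2. Otherwise, change the top filter if you have one, and lower the adapter onto the bed to close any gap.
3. Wash in reverse at about 0.2 mL/min with 25 mL each of water, 0.5 M NaOH and water, then run 50 mL of buffer forwards until the pH recovers. That takes about ten hours, so start now. Check your pressure limit, as the original Superdex 200 tolerates only 1.5 MPa, less than the Increase.
4. Inject 100 µL of 1% acetone. A symmetrical peak at normal pressure means you're back. Persistent high pressure calls for the manual's pepsin clean, while tailing alone suggests repacking or replacement.

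Desalt or dialyse the nickel eluate today into SEC buffer with 0.5 mM TCEP, since kinases can aggregate in imidazole. Keep it on ice overnight, then concentrate and spin just before loading. For a longer wait, snap-freeze aliquots, or polish by ion exchange instead.

Afterwards, run at 0.25 to 0.3 mL/min, because cold glycerol is viscous, and ask everyone to spin their samples.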